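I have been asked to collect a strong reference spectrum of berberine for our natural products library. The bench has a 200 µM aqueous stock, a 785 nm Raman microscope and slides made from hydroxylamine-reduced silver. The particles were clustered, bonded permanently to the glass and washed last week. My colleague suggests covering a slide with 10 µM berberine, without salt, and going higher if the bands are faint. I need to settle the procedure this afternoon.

The main thing is to load the surface well, so I will start at 10 µM as suggested. The silver is already clustered and bonded to glass, which means my choice of concentration cannot decide which aggregates form.

I would choose differently if I were adding berberine to the liquid colloid and relying on it to do the aggregating. There the signal has a sharp maximum near 1 µM, drops severalfold by 10-100 µM and vanishes at 0.1 µM. I would follow the strength of the extinction band near 700 nm, since neither a coverage calculation nor simply seeing aggregates would find the best dose. On these slides, the clusters were fixed before any berberine arrived. I can expect the ordinary rise in signal as the surface fills, followed by a levelling off.

My procedure will be as follows.

1. I will record a slide under pure water first, so that I do not enter preparation residues in the library as berberine bands.
2. I will mix 50 µL of stock with 950 µL of water to make 10 µM, cover the silver and keep the drop from evaporating.
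3. I will take short spectra until the intensity stops changing, which tells me that adsorption has settled.
4. I will begin at low laser power and repeat an exposure on one spot to check for damage.
5. I will collect spectra from several positions, subtract their baselines and average them, using the area at 1242-1308 cm⁻¹ to judge uniformity.
6. If the bands are faint, I will check focus, lengthen the acquisition and try a higher concentration until the gain levels off.

I will save the concentration, soaking time and instrument settings with the spectrum. There is no reason here to search for a narrow aggregation optimum, and my colleague's plan can go ahead.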